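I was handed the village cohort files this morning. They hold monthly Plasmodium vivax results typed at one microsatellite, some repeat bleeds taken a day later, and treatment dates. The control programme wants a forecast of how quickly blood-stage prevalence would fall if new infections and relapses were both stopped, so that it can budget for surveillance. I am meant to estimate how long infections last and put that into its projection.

The forecast depends on how slowly existing infections clear, and simply plugging in my posterior would probably promise too fast a decline. At one marker, a continuing infection looks like brief episodes connected by matching relapses, and the model tends to prefer the brief episodes. I should expect both duration and time to relapse to come out short.

First, I'll specify acquisition rates by genotype, detection probability, relapse and liver-clearance rates, and Weibull durations with mean d, shape k and scale d/Γ(1+1/k). I'll sample these alongside infection and clearance times by MCMC, accounting for treatment and prophylaxis.

Second, I'll anchor detectability on the repeat bleeds, starting around 0.5. A good prior won't rule out the bias.

Third comes the work that matters most. I'll simulate our visits with varied durations, shapes, detectabilities and relapse rates, taking d to several times my estimate. I'll refit with the same priors and plot fitted against true values. Any setting that returns something like my estimate belongs in the forecast. If even the longest does, I have found no upper limit.

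Fourth, I'll check any falciparum comparison separately. Its duration is usually recoverable unless detectability is low or k is small, so a shorter vivax estimate wouldn't establish faster clearance.

Fifth, I'll count runs of positives, refit without relapses and drop every other visit to see whether spacing matters. Mostly isolated positives and a similarly short relapse-free estimate would support brief infections, though missed detections also break runs.

Finally, unless long durations are recovered, I'll label d a probable lower bound on detectable duration and warn that relapse frequency is probably inflated. The budget should cover the slower plausible declines, including those beyond my credible interval. I can't just multiply by a constant, since this bias is known from one model family with constant relapse rates and detectability, and its size here is unknown.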